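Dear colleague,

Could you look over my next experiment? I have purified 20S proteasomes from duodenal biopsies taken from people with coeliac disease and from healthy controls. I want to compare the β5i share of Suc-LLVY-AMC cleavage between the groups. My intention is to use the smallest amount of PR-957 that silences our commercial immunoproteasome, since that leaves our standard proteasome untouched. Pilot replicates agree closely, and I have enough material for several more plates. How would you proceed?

I would recalibrate first. Small bowel contains β1–β2–β5i proteasomes, called single intermediates, which need more PR-957 than your commercial immunoproteasome. Every replicate could miss the same β5i activity, and if your groups differ in these particles, the comparison will be distorted too.

1. Obtain single intermediate 20S verified to lack β5, and ideally the β1i–β2–β5i form too.
2. Run these, your existing controls and biopsy material across 10 nM to 10 µM under identical enzyme and pre-incubation conditions.
3. Take the dose that silences the single intermediate but spares standard proteasome. Try 1 µM for 30 minutes at 37°C, but follow your curves, because the evidence for this shift comes only from engineered cells.
4. Compute I = 1 − treated rate/vehicle rate, then f = (I_biopsy − I_standard)/(I_reference − I_standard). Using immunoproteasome and then single intermediate as the reference gives lower and upper estimates.
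5. Immunodeplete β5i and see whether the resistant activity drops before calling it β5.

If you cannot get the single intermediate, use the highest dose that spares standard proteasome and report lower bounds.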